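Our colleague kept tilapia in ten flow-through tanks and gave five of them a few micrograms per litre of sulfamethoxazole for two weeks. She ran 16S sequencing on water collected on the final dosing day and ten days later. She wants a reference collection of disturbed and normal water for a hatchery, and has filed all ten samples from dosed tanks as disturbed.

Used as it stands, this collection could teach the hatchery that ordinary water is disturbed. Fish skin can stay altered while water loses its shift within a week of washout. For each date, she should calculate Bray–Curtis distances at equal read depth and run PERMANOVA against that day's controls, permuting whole tanks. Keep the disturbed label only where dosed-to-control distances clearly exceed control-to-control distances. File control-like sets as having no detectable disturbance, omit ambiguous ones, and record dosing separately. Evidence on timing is thin, so her own distances should decide.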